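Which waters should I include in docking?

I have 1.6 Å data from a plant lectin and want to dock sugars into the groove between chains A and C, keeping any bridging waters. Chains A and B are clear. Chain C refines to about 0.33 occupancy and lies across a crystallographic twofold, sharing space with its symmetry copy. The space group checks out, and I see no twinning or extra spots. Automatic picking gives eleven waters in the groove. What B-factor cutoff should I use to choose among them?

Rebuild chain C before choosing waters. Its density is one-third strength and superimposed on its mate's, so a supposed water may be a side chain of the other orientation. Neither a B-factor cutoff nor a lower contour separates them. A temporary ordered supercell can.

1. Triple the axis along which the two orientations and a vacancy can alternate without clashes. Suppose it is a. Keep the space group, checking that its operators still reproduce the ordered lattice.
2. Copy A and B by one and two original a translations. Include C once, clear of its mates. Give every chain full occupancy.
3. Use REINDEX to transform the merged data as (3h, k, l). Completeness falls to one-third.
4. Extend the free-R flags to all supercell reflections, including unmeasured ones, preserving existing assignments. This is the crucial step, because REFMAC5 then fills the missing 2mFo−DFc terms with calculated values, separating the molecules. A 1.5σ contour corresponds to about 0.5σ in your old map.
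5. In Coot, correct C and one copy each of A and B, and rebuild the solvent. Every round, regenerate the translated copies, refine with NCS restraints, and validate geometry and rotamers.
6. Collapse to the original cell, deleting the duplicates. Leave A and B fully occupied, and set C and its solvent to 0.33. Run REFMAC5 once against the original data, then check R-free and difference density. Deposit this model with a description of the disorder, supplying the supercell model and map coefficients as support.

Two-thirds of the supercell map terms come from your model, so even wrong waters can look convincing, while unbuilt ones look weak. Difference peaks repeat with the original cell and must be assigned by chemistry and contacts. Experience is limited to one structure near your resolution, so check each water's hydrogen bonds yourself. Then dock against one orientation of C with only its compatible waters.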